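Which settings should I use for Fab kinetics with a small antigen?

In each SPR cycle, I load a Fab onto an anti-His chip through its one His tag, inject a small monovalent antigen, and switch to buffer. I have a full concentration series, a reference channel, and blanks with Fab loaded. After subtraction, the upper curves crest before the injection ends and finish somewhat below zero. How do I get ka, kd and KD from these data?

Fit association and dissociation separately, because that shape suggests you are losing Fab.

Antigen binding can apparently release a singly His-tagged Fab from the chip, especially at high concentrations. Your blanks contain no antigen, so they correct only spontaneous loss. The remainder matters because SPR follows mass: losing 1% of a 50 kDa Fab erases about a quarter of a 2 kDa antigen's maximum signal. A global 1:1 fit that decays to zero should then overestimate kd, while the early plateau distorts ka.

1. Confirm that the downturns and negative tails in your subtracted curves grow with concentration. Rule out antigen binding to the reference, which can look similar. Data without either feature can be fitted globally.
2. Cut each association curve at its plateau, before it turns down. Export the curves if your software cannot do this.
3. Fit each retained segment to R = Req × (1 − exp(−kobs × t)), where Req is the plateau and kobs is the observed rate.
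4. Fit kobs = ka × C + intercept, with C in molar units. The slope is ka.
5. Fit dissociation to R = A × exp(−kd × t) + offset, counting time from the end of injection. Leave the offset free to go negative, since the departed Fab has lowered the baseline.
6. Calculate KD = kd/ka. If the rates are too fast to resolve, fit the plateaus before any downturn to Req = Rmax × C/(KD + C) and report only KD.

The mechanism is unproven and this workaround lacks independent validation, so test your answer. The kobs plot should be straight, its intercept should be compatible with kd, and kd should not climb with concentration. Shift the windows and drop the highest concentration. If estimates move or residuals curve, repeat with a firmer attachment, such as biotin capture, because a constant offset only approximates continuing loss.

Report your exclusions, antibody format and capture method.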